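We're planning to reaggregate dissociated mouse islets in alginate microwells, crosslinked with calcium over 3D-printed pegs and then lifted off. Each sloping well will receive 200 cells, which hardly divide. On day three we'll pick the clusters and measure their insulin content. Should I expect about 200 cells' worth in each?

That expectation requires a wall stripped from a solid template to let everything slide past. Separation can roughen a delicate gel, creating footholds even where there is no adhesion. Islet cells resting in such places would miss the cluster, so dividing its insulin by 200 would make normal cells look depleted.

I'd expect 200 cells' worth or less. Sparse evidence from agarose puts the share stranded by demolding as high as 10–50%, with most still marooned after three days, and smoothing or coating the mold barely helps. Alginate may behave differently, so check before choosing a denominator. Count around ten dispenses, seed labeled cells in spare wells of each batch, and image the entire depth before picking. Subtract everything outside the cluster from the delivered count, and confirm with nuclear counts in a few clusters. Use 200 only if the walls are empty and the counts agree.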